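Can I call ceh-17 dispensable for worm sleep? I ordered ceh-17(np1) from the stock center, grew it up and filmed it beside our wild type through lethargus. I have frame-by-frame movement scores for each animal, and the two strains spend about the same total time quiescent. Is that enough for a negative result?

Calling it dispensable would miss a real deficit. That stock also carries fln-2(ot611), and this or another background variant hides a loss of quiescence that emerges after outcrossing. More worms cannot remove that bias.

Genotype fln-2 in all strains, including crossing males. Backcross to verified wild type, keeping np1 and losing ot611, then record wild type, stock and outcrossed animals together. Also plot each sleep bout's duration against the preceding motion bout's, comparing slopes with animal as a random effect. Wild type sleeps longer after longer activity, a response impaired in both mutant backgrounds.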